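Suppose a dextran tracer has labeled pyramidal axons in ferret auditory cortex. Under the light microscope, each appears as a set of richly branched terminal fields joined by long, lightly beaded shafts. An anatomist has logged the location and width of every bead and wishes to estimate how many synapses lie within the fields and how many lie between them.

Tracer fills cytoplasm, so it reveals a bead whether that bead holds synaptic vesicles or only mitochondria. Let each bead form one synapse with probability p and none otherwise. Summing over N beads gives an expected synapse count of S = Np. Simply counting beads assumes p = 1 everywhere.

If p differs between fields and shafts, the sum must split:

S = N(field) × p(field) + N(shaft) × p(shaft).

For superficial pyramidal axons in cat V1, p(field) is about 1 and p(shaft) about 0.55. The raw shaft count is then too large by 1/0.55, or about 1.8-fold. The excess, 0.45 × N(shaft), falls entirely between fields, so no single overall factor can remove it.

Those values have slender support and are only placeholders for dextran-labeled ferret axons. Vary p(shaft) at least from 0.4 to 0.7, and recalibrate. Using your counting threshold, pick beads of all widths from both compartments in several cells, and reconstruct each by serial electron microscopy. Each p is the number with vesicles and a postsynaptic density divided by all beads examined in that compartment.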